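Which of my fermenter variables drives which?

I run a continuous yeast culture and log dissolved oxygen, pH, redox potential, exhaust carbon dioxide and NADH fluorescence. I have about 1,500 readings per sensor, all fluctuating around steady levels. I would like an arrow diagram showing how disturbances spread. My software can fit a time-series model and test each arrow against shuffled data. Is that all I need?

Best answer: You also need a nonlinear cross-check, since metabolic responses can saturate. Just a couple of nonlinear couplings can make linear measures draw false arrows all over the diagram. The model probably borrows other sensors as stand-ins for effects it cannot express. Phase shuffling destroys those relationships too, so they look significant.

Compute partial directed coherence (PDC) from your autoregressive fit, testing against at least 100 phase-randomised surrogates. Then run partial mutual information on mixed embedding (PMIME), with lags spanning your slowest plausible response. For each sensor, it keeps adding whichever past reading supplies the most new information about that sensor's future, until the gain is insignificant. Draw an arrow from every other sensor selected.

If PDC gives many more arrows, in different places, suspect nonlinearity and distrust its entire diagram. Favour PMIME unless coupling is restricted to particular frequencies, where it can fail too. Coupling that is both nonlinear and frequency-specific remains unresolved.

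Labs report mixed results on this, so try both measures on simulated logs with known wiring.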